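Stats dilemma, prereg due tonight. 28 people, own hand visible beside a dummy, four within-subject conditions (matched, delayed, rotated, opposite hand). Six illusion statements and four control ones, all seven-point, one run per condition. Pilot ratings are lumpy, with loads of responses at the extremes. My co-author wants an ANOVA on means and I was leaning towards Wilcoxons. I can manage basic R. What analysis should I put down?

Go with the Wilcoxons, but make ownership your primary outcome. An opposite hand can lower ownership while touch on both hands stays high, so a six-item mean could hide that effect. An ANOVA would probably agree, but planned paired tests suit your lumpy ratings and answer the question directly.

You could register this: "The primary outcome is each participant's mean of the dummy-hand ownership statements [list them] per condition. Matched will be compared with delayed, rotated and opposite hand using three two-sided Wilcoxon signed-rank tests, Holm-corrected at alpha = 0.05. Zero differences will be dropped. Specificity will be supported if matched is significantly higher in all three. As a secondary check on response bias, we will repeat these tests on ownership minus control means. Touch and any remaining illusion statements will be analysed separately as secondary outcomes."

Include a side-neutral ownership statement, since people can reject "two right hands" on wording alone.

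In R, use wilcox.test(matched, delayed, paired = TRUE, exact = FALSE) for each comparison, then p.adjust(c(p1, p2, p3), method = "holm"). Setting exact = FALSE uses the normal approximation, which allows for ties. You don't need a Friedman test first.

Report medians, rank-biserial correlations and a plot of individual scores. Specify exclusions and missing items tonight too, for example requiring all ownership answers, and keep people who don't feel the illusion.

Your co-author's repeated-measures ANOVA can go in as a sensitivity analysis, with Greenhouse-Geisser correction. An ordinal mixed model is only worth the extra work if you need item-level conclusions.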